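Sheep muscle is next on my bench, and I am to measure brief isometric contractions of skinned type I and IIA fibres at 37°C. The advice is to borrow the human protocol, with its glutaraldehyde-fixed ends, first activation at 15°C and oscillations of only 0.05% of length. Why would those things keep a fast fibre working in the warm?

Secure ends and tiny movements may limit mechanical damage, though brief heating, the solution or skill could matter more. The cool activation rests on bench experience. The outcome is firmer: healthy older human vastus lateralis fibres of both types last roughly three minutes, with about 95% usable.

I will therefore copy everything. Sheep being an extension, I'll pilot about 20 IIA fibres, gel-typing failures too, and revisit my preparation if more than two fail. I'm planning on two or fewer, which lets me run the series at 37°C.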